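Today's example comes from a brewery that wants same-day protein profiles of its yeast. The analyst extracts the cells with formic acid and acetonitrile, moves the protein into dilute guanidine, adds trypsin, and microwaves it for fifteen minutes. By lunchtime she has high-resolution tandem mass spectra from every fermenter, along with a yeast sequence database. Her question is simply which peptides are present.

Remember that a search engine can only find what you let it consider. Accept two missed cleavages, and you have assumed that trypsin nearly finished. After fifteen minutes, most of her peptides may be long pieces that break that rule. Would her results warn her? No, because every reported peptide obeys it.

So she should look at everything the instrument fragmented. Take each m/z, subtract 1.0073, and multiply by the charge. In a well-digested sample, the great majority of those masses lie under 3,000 daltons. If half of hers are heavier, she should start at five missed cleavages, admit masses to about 6,000 daltons, and open up length and charge to match.

With bacteria prepared this way, that usually means two to three times as many peptides. The evidence is limited and may not carry over to yeast, so she tries two, three, four and five, all at one percent false discovery rate, and continues if the count keeps growing. She settles where it begins to flatten, then checks that the newcomers really hold extra uncut sites and stand clear of the decoys.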